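An insert that splices just like the "neutral" control is easily dismissed as inactive. Yet in RNA splicing reporters, the control sequence can carry an overlooked motif that suppresses a splice site. A real suppressor then matches it and goes unnoticed.

Psychologists inducing feelings of detachment face something similar. Their control group watches a nature video alone in dim light, which itself raises detachment, possibly through passive immersion. In both fields, an active baseline makes a real effect look small.

**Exercise**

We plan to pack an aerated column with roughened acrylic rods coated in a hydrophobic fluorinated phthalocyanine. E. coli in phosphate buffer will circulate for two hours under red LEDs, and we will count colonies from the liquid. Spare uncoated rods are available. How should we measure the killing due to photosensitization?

**Solution**

Bare rods are the tempting counterpart of the insert and the video. They too act on the outcome: rough acrylic can remove about half the cells, probably by adhesion. Subtracting this would shortchange the sensitizer by about 0.3 log.

The other fields can choose better neutral controls. Here the treatment changes the surface that cells touch, so each surface must supply its own baseline.

Although you might expect a hydrophobic coating to catch more bacteria, this one can nearly eliminate the loss, leaving no such background to subtract. The evidence covers one strain and coating, so measure it. Run coated and bare rods, lit and dark, in triplicate with matched packing and aeration. Calculate L = log10(initial count / final count), and report [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)].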